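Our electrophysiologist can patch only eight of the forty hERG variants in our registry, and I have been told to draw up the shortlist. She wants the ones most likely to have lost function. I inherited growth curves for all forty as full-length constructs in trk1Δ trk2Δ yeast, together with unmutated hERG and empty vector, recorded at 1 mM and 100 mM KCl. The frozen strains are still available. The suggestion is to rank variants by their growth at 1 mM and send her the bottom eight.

A ranking is only useful if unmutated hERG outgrows empty vector under the same conditions, and at 1 mM I expect neither to grow. The bottom eight would then be picked by noise, and no normalisation could repair that. At 100 mM the cells do not need the channel. hERG is a weak route for uptake, probably because yeast is too hyperpolarised to open it often. The informative range lies just below the host's unaided growth threshold, at roughly 5–10 mM KCl.

So the shortlist needs new curves. Because other groups' experience is uneven, I will establish the range with our two controls before thawing forty strains.

I will expand the controls in 100 mM KCl, wash them thoroughly and dilute them to OD 0.05 in the inducing medium intended for the screen, buffered to pH 6.0 without potassium. Changing the base later could shift the threshold. The wells will contain 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM KCl and run for four to five days at room temperature.

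Taking each rate as the slope of ln(blank-corrected OD) versus time, I will select the concentration that reproducibly maximises hERG minus vector while the vector hardly grows. My guess is 7.5 mM. Two flat controls that grow at 100 mM call for more potassium, and two growing controls call for less.

Then I will measure all forty in replicate at that level and calculate:

Relative rescue = (variant rate − vector rate) / (unmutated rate − vector rate).

Each strain also gets 100 mM wells. Any that struggle there will be flagged for possible toxicity or poor culture health and retested. A known inactive allele should score near zero, which I need to see because discrimination among patient variants is unproven. The eight healthy strains with the lowest repeatable scores will go forward as candidates for patching.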